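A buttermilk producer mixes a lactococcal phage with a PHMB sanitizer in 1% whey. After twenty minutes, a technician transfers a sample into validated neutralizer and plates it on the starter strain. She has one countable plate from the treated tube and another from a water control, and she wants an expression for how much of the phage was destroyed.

Taking the ratio of those two titers would count any clumped survivors as dead. PHMB can aggregate intact phages, and the neutralizer control cannot reveal this because it involves no exposure to active product.

Start from how a plaque forms. Suppose there are V₀ separate infectious phages per mL, of which V survive in units averaging m infectious phages each. One unit makes one plaque, so the measured titer is V/m, and

apparent log reduction = log₁₀(V₀/V) + log₁₀(m).

With m = 10, a whole log is spurious. One plate cannot separate the terms, but changes in m leave two traces.

First, V cannot grow without a host. A titer that rebounds by more than the water control's scatter therefore suggests that m has fallen.

Second, if dilution leaves m unchanged, equal volumes of adjacent tenfold dilutions yield plaques at 10:1. Each of their N plaques has probability 1/11 of belonging to the weaker, giving a binomial mean of N/11 and standard deviation √(10N/121), or 0.29√N. Clumps that separate on dilution break this ratio.

To look for both traces, treat at least 10⁷ plaque-forming units (PFU) per mL in whey with water and several doses, including the label dose, in three independent runs. Sample beforehand and at 2, 10, 20 and 30 minutes, neutralize immediately by 50-fold dilution, and handle all tubes alike. Plate tenfold steps past the first expected blank, computing each titer as plaques × 50 ÷ (mL plated × dilution).

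If either trace recurs, averaging cannot recover V. Declare inactivation unquantifiable, with aggregation suspected. Because m is at least one, the highest well-supported titer from twenty minutes onward is a lower bound on survival.

If neither appears, m could still be large and constant, so call log₁₀(control ÷ treated) a PFU reduction. The actual bias is unmeasured. Before claiming destruction, compare treated and untreated particles by electron microscopy, and test other isolates before generalizing.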